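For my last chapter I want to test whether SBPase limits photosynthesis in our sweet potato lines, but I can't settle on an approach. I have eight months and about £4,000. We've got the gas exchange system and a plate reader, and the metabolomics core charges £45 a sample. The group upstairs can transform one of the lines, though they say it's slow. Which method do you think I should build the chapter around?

I'd build it around gas exchange paired with SBPase activity across your existing lines. Transformation is the stronger causal test, but sweet potato regeneration could consume all eight months.

Take six to eight contrasting lines with five or six plants each, in randomised blocks. Run A/Ci curves at saturating light to see whether plants at ambient CO2 are limited by RuBP regeneration, where SBPase should matter most. Freeze illuminated discs from the same leaves and measure initial and fully activated SBPase by phosphate release on the plate reader. Measure Rubisco and protein too, so you can tell an SBPase relationship from generally better-equipped leaves.

Allow roughly £1,500 for reagents, £1,350 for 30 metabolite samples from the most contrasting lines, and the remainder for growing costs and repeats. Low SBPase activity with high SBP:S7P, low RuBP and low assimilation would support limitation, though the evidence remains correlative. Confirm now that you can buy SBP and that the core can quantify it. In cassava and maize, much of the SBP signal can come from outside the cycle, which standards won't reveal, and I don't know whether sweet potato shares this. Unless you can measure the fraction that labels with 13CO2 in each line you profile, treat SBP:S7P as unvalidated and make sure your conclusion holds without it.

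Spend two months propagating and piloting, three measuring, and three analysing and writing. If the pilot shows little variation between lines, vary light and CO2 in two of them to ask when SBPase becomes restrictive. Pursue transformation only as a bonus that the group upstairs can run.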